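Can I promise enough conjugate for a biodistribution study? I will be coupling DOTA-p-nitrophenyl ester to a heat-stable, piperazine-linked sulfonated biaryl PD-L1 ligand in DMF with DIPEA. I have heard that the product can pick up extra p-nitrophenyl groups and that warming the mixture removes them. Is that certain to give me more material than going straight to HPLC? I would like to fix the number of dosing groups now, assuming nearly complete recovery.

No. Heating does clear those adducts for your ligand class, but it has not been shown to beat immediate purification. They probably become product, though some may become other things.

It is still your best bet, since purifying at once discards them. When the amine is gone, look by LC-MS for masses 121.02, 242.04 and 363.06 above the conjugate. If present, stir at 70 °C for 3 hours before any concentration or acid, check for product growth, then purify. Expect roughly one-third to three-quarters yield, and size your study on the lower figure.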